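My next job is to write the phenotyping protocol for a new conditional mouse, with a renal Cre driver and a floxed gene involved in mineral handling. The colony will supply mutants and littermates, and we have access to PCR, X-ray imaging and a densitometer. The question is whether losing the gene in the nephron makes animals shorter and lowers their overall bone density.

My instinct is to collect one femur and label it "bone", but that would leave the vertebrae untested, and they contribute to both outcomes. The precedent is one γGT-Cre line with Fgfr1: long bone is negative, spine shows excision on scant evidence, and tails and vertebrae are often malformed for reasons still unknown. I cannot assume that our cross shares this, or that it escapes it.

So I need three separate tubes per mouse, for kidney, spine and long bone. I will run excision PCR on several Cre-positive flox/+ animals plus Cre-negative controls, avoiding inherited excised alleles that would show up everywhere.

Every animal gets a tail inspection and a spinal radiograph, because deformities need not affect every mutant. I will count them by genotype, including a Cre-only group. Limbs get their own table beside minerals and hormones.

A clean, well-formed spine will lower my concern, though PCR can miss rare cells. If I see either excision or malformation, I will flag length and overall density as potentially confounded and hold back the kidney attribution.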